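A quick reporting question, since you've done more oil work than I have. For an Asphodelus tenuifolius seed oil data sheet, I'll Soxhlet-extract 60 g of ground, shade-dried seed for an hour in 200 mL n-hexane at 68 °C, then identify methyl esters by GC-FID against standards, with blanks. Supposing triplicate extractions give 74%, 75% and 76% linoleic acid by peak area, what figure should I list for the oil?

The three values average 75%, with a standard deviation of one percentage point, so the repeatability is fine. The part I'd pause over is the hour of extraction. That's short for 60 g of seed in a Soxhlet, where several hours is usual, so you'll probably leave some oil behind, and triplicates wouldn't reveal that because they all share the same shortfall.

Would it shift the linoleic figure, though? The oil left behind would have to differ substantially from the oil you collected. Seed oil is mostly triacylglycerols, all readily soluble in warm hexane, and what remains after a short run is mainly oil that the solvent hasn't yet reached inside the particles. There is little sorting by fatty acid. As a rough illustration, if you missed a fifth of the oil and that portion were five points lower in linoleic acid, the overall value would move from 75% to 74%, which is within your spread. The short run would matter for quoting the seed's oil content, but hardly at all for composition.

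Peak area is also a reasonable basis, since the FID responds very similarly per unit mass to the C16 and C18 methyl esters that dominate an oil like this. Just state that basis, with the extraction conditions in the method line.

I'd list linoleic acid (C18:2 n-6) as 75 ± 1% of total fatty acids (GC-FID peak area of methyl esters, mean ± SD, three extractions).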